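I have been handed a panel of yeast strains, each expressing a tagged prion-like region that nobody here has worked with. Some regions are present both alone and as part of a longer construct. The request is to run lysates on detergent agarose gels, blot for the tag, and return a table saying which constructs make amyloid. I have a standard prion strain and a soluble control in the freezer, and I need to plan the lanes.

I should give every construct two lanes, one unheated and one boiled, and treat a polymer smear in either as evidence of amyloid. I cannot assume that these proteins will melt to monomer as our standard prion does. Some amyloids partly withstand boiling, and some stay out of the gel until heated. Boiling everything would fail too, since it would erase the heat-sensitive ones. The evidence for the unusual behaviors is narrow, but paired lanes will show whether they occur in my panel. Short and long versions may differ, so each gets its own pair.

I will clear the lysates at just 1,600 g for 10 minutes to keep large aggregates. Then I will add Tris-acetate-EDTA sample buffer with glycerol, reaching 1% SDS and 50 mM DTT, and split each mixture. One tube will spend about 7 minutes on the bench while its partner sits in boiling water. Partners will run next to each other on 1.8% agarose with 0.1% SDS, along with both controls, and my transfer will include the wells.

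Before scoring, I will make sure the standard prion collapsed, which rules out weak heating. A candidate that does likewise goes down as conventional amyloid. A smear that outlasts boiling goes down as heat-resistant amyloid. So does one seen only after boiling, even if its partner lane is empty or has only monomer or signal in the well. If both lanes hold nothing but monomer, I will write "not detected," remembering that liquid condensates look the same. If nothing migrates in either, I will investigate expression, clearing losses and transfer first.

The gel cannot prove structure, so I will examine positive cells for assemblies that stain with thioflavin T and survive 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. Hexanediol alone would not exclude gel-like condensates. My negatives will apply only to this strain and these expression conditions, because some domains need an existing prion to nucleate.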